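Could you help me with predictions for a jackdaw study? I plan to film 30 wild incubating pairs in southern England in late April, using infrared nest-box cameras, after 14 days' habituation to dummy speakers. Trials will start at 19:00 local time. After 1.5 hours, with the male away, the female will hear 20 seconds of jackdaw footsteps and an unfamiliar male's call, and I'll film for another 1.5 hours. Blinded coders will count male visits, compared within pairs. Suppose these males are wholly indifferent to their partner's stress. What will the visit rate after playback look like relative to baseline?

For a visit to reach your count, the male has to be active, fly to the box and enter it, so the comparison assumes he is equally likely to do that in both periods. Your baseline runs from 19:00 to 20:30, and the period after playback from about 20:30 to 22:00. In southern England in late April, sunset is at roughly 20:15 BST and civil twilight ends shortly before 21:00. The baseline is therefore mostly daylight, while the second period has perhaps 25 minutes of fading light followed by an hour of near darkness.

Jackdaws are diurnal. Around dusk the male stops foraging and bringing food, and settles to roost. If he roosts elsewhere, he may already have left for the night when you play the sound. If he roosts in the box, he contributes one last entry and then stays. The infrared cameras will record perfectly well, but there will be few arrivals to record. Even if he kept up his baseline rate until the end of twilight, the average over 90 minutes would be only roughly a quarter to a third of baseline. Comparing within pairs cannot cancel this, because every pair meets nightfall in the same period.

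Disturbance from starting the recording could work the other way by suppressing early baseline visits. However, it would have to remove most of them to offset darkness, which is unlikely in habituated birds.

You should expect visits to fall sharply after playback, often to none or one, even with wholly indifferent males. That could easily be misread as avoidance of a stressed partner. Move the trials so that both periods fall in full daylight, well clear of dusk, and give each pair a control trial at the same clock time on another day, in counterbalanced order. The test is then whether the change after the stressor differs from the change after the control.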